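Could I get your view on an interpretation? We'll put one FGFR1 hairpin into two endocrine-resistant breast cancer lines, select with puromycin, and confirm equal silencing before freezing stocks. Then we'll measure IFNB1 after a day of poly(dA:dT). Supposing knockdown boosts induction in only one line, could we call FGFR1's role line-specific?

You'd be assuming that two interventions which start equal stay equal under treatment. When one wears off more than the other, unequal interventions can pass for unequal biology. Your unresponsive line might simply have regained its FGFR1, and you would wrongly report that it doesn't use this brake.

Poly(dA:dT) can undo shRNA silencing of FGFR1 mRNA within 24 hours, partly in one line and completely in another, without moving the level in control cells. The reason is unknown, and it isn't proven that this weakens the phenotype, but it would leave your claim unsupported.

For each line, harvest control and knockdown cells, both mock-treated and stimulated, and assay FGFR1 alongside IFNB1. Compare how much knockdown survives in the stimulated samples. Where little does, draw nothing from the null. Test that line by knockout, and by overexpression, which should blunt induction if FGFR1 is a suppressor there too.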